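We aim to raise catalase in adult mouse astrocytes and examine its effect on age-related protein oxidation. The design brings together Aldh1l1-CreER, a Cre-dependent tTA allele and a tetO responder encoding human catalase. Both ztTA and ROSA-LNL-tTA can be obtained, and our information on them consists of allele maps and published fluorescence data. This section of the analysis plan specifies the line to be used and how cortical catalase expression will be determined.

We will start with ROSA-LNL-tTA and verify human catalase in the complete cross before expanding, treating zero expression as a possible outcome. Promoter strength and reporter performance would favor ztTA, but that line can fail outright with neuronal CreER and tetO-APP, where ROSA-LNL-tTA roughly doubles or triples total APP. That evidence is limited and may not extend to astrocytes or catalase, so we assume no particular level.

The pilot will contain about four mice per group: nontransgenic, responder only, converter plus responder, and heterozygous triples with and without tamoxifen. We will induce at eight weeks with a regimen checked for tolerability and collect cortex two weeks later.

The first endpoint is the presence of human catalase, judged with a human-specific assay and a positive control. The second is total catalase/GAPDH divided by the nontransgenic mean, with 1 indicating no increase. Untreated triples will define leak.

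If human protein is absent, we will examine stop-cassette excision and tTA transcripts or try the other converter. Aging cohorts will begin only after adequate expression is confirmed.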